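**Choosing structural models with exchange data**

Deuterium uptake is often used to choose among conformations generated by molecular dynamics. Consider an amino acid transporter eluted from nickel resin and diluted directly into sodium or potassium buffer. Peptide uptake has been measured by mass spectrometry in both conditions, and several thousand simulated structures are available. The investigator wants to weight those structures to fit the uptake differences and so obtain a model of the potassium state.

The fit will turn any uptake difference into structure, whatever its cause, so the input must be validated first. Both samples contain imidazole from elution, and an additive that affects one state more than the other survives subtraction. In detergent-solubilized serotonin transporter, imidazole can raise exchange in potassium while doing little in sodium. How widely this applies is unknown, and no safe concentration is established.

Divide the eluate's imidazole concentration by the cumulative dilution at equilibration and at labeling. Exchange fresh protein into each ion buffer by size exclusion, with detergent and lipids unchanged, and verify ligand binding. Measure each state with and without imidazole restored to those levels at the same pH.

For each peptide and time, calculate ΔD = D(K+) − D(Na+), where D is uptake. The bias equals ΔD with imidazole minus ΔD without it.

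Fit the models to the imidazole-free ΔD. Reuse earlier measurements only where the controls show negligible bias, since otherwise the model may open a helix that potassium alone leaves closed.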